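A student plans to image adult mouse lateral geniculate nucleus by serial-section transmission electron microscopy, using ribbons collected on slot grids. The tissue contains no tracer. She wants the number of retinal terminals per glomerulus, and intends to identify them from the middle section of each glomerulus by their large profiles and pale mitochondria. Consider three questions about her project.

**1. Why might her count be too high?**

It may include F2 boutons, the dendritic terminals of interneurons. In unlabeled serial blockface images of this nucleus in adult mice, they overlap retinal boutons in volume, and some contain pale mitochondria.

**2. What should she do with the other sections?**

She should follow every pale or ambiguous terminal through them, regardless of size. One that both makes and receives synapses is F2. Since adhesion junctions are common on retinal boutons, a synapse must show parallel membranes and vesicles docked on the sending side in at least two adjacent sections. A terminal that leaves the series without showing an input remains unresolved.

**3. Does the overlap matter with her instrument?**

Her preparation is different, and results vary from lab to lab, so she should check. Using complete boutons on triad-bearing dendrites, she compares the retinal fraction from pallor alone with the fraction after an independent scorer reassigns synapse recipients as non-retinal. She then reports putatively retinal terminals per glomerulus, with the recipients taken out.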